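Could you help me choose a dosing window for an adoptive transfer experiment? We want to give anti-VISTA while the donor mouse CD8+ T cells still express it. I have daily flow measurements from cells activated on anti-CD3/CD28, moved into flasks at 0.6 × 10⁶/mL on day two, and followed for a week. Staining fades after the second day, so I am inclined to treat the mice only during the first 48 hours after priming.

A curve like yours reflects handling as well as time since activation. Surface VISTA vanishes within a day of reseeding below roughly 3 × 10⁶/mL, and your decline follows just such a split. Activated cells can otherwise remain positive much longer, so do not shorten dosing on this evidence.

Repeat the course in 96-well plates, always reseeding at 3 × 10⁶ live cells/mL or higher. Include a diluted arm, since that cutoff has limited independent support. Then confirm the window by staining donor cells fresh from untreated recipients.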